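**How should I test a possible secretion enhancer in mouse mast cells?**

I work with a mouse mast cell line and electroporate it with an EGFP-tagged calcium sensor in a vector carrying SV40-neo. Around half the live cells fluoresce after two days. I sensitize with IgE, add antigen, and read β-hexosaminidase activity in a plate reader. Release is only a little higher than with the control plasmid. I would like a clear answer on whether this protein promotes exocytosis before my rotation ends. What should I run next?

Try a single day of G418 before the assay. Your nonfluorescent cells also release enzyme, so you are seeing perhaps half of the real effect, and more replicates will not restore its size. In electroporated rat RBL-2H3 cells, selection during the second day can turn a half-positive culture into one approaching 90% positive. Support is limited to that line and one laboratory, and the speed is unexplained, so your cells need a pilot.

1. Confirm that every plasmid, including the control, has a mammalian neomycin-resistance cassette and that your line is not already resistant.
2. Electroporate at least twice your usual cell number using your established settings. For reference, RBL-2H3 starting conditions are 6 million cells in 600 µl DMEM with 25–50 µg DNA, at 250 V and 950 µF.
3. Rest the cells in drug-free complete medium for 24 hours.
4. **Apply 0.6 mg/ml G418 between 24 and 48 hours.** Give control transfectants the same exposure so that the drug cannot explain a difference.
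5. In the pilot, measure the live EGFP-positive fraction by flow cytometry without selection (p) and with it (q). Expect an effect about q/p times larger and a relative yield around p/q if positive cells are unharmed. Count the actual survivors. If enrichment is weak, titrate the dose within that window.
6. Verify by western blot that transgene product per microgram of lysate rises.
7. Remove dead cells, dispense equal viable numbers, sensitize with IgE, and stimulate. Sensitize during selection only after testing that overlap.
8. Calculate release as supernatant activity divided by the sum of supernatant and lysate activities. Include unstimulated wells for each construct.

Selected controls should still respond to antigen with little spontaneous release, typically under 3% in RBL-2H3. Some survivors will remain negative, probably more after a poor transfection. Believe a null result only if a known enhancer works alongside it.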